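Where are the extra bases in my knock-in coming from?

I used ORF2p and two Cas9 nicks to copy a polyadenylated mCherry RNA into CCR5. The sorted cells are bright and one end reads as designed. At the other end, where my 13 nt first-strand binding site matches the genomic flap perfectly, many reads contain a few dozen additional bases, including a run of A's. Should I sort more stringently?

Sorting won't help, since those alleles express mCherry too. Your flap probably primed on the RNA's tail. ORF2p prefers poly(A) and tolerates mismatches, so a perfect site elsewhere offers no guarantee. Short sites can leave about half of first-strand junctions faulty while sparing the other end.

Rebuild with both sites around 30 nt, aiming for roughly 80% clean reads with little efficiency change. Stretching to 50 nt reduces insertion. The benefit may vary by locus, so resequence both junctions and compare insertion rates.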